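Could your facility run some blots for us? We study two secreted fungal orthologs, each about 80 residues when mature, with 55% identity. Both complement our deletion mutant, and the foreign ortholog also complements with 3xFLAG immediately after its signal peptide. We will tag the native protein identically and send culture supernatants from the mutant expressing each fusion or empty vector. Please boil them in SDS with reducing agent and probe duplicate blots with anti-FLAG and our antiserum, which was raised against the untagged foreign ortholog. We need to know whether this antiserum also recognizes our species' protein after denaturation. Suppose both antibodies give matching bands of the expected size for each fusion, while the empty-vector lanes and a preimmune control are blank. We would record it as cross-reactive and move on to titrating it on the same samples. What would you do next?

At 55% identity, the two mature proteins share about 44 residues. That leaves room for common linear epitopes without guaranteeing any, so cross-reaction of a polyclonal serum is plausible, and the issue is whether anything else could produce the proposed bands.

The fusions also share 3xFLAG, which would be a serious problem if the immunogen had carried it. The antiserum was raised against untagged protein, however, so immunization gave no reason for antibodies against the tag or its junction to arise. The blank preimmune control argues against pre-existing ones. The tag is also unlikely to create recognition by altering the fold, since the samples are reduced and boiled and the claim concerns only denatured protein.

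Could the serum be binding another fungal protein of similar size? The empty-vector supernatant comes from the same deletion strain and should contain essentially the same background proteins, yet it is blank. An unrelated protein would have to appear only when the fusion is expressed and also migrate with its FLAG band, which is a remote coincidence. Antibodies against common fungal sugars would likewise be expected to stain other secreted proteins in that lane. Because each culture expresses just one ortholog, the native sample contains no foreign protein to account for its signal.

Proteins this small can pass through a membrane during transfer, and the native protein has not yet been shown to tolerate the tag. Both possibilities would complicate a missing band, but a FLAG band of the expected size shows that the fusion reached the medium and stayed on the blot. Whether it also complements the mutant has no bearing on antibody binding. The serum may well detect it more weakly than the immunogen, and that is what titration will show, with anti-FLAG indicating the relative amounts loaded.

Given the stated pattern, cross-reactivity after denaturation can be recorded with high confidence. The next step is the proposed titration on the same samples, with no further controls needed first.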